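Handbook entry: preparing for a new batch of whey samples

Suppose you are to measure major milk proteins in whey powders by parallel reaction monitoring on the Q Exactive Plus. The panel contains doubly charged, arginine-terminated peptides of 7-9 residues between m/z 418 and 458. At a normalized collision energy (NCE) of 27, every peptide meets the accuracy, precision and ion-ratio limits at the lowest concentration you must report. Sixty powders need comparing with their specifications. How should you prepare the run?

Use the existing method. Collision energy deserves attention when peptides of this kind give too little signal for the job. On this instrument they usually respond best at a direct collision energy of 10-12, about half the value converted from NCE 27, and a weak assay calls for starting at 10 and rising by 2 until signal falls. Here the assay already passes at the lowest concentration required, so larger peaks would change no decision about a powder.

1. Load the established method and confirm that it specifies NCE 27. The acceptance limits apply to that setting, and a different energy would shift the fragment ratios.
2. Digest the powders by the usual procedure, together with a blank and quality controls. Shared preparation lets the controls reveal digestion or handling errors.
3. Inject a system suitability standard. Check retention time, mass accuracy and peak shape so that faults are caught before samples are used.
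4. Run calibrators across the reporting range, including its lowest level. This confirms that the assay is performing normally on the day.
5. Randomize the sixty powders and distribute the controls among them. This keeps drift from being mistaken for a difference between products.
6. Place a blank after the highest calibrator. Abundant peptides can carry over into the next injection.
7. Integrate the established quantifier ions and check their ratios to the confirming ions. An unusual ratio can expose interference in an individual powder.
8. Dilute and repeat any sample above the calibration range, since the curve supports results only within that range.
9. Review the controls before releasing results. If one fails, find the fault and repeat the affected samples, as for any batch.

When the controls pass, report the powders against their specifications and leave the method at NCE 27.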